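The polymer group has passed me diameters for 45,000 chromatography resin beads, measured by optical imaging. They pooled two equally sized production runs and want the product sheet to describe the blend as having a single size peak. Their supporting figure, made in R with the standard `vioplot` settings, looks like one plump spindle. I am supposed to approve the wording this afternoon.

Two pooled runs could mean two nearby peaks, which default `vioplot` can oversmooth into one. A gap near 2.5 within-run standard deviations can vanish despite all these beads, so I can't sign on that spindle alone.

I'll put the unrounded diameters through `diptest::dip.test` and inspect them with `DataVisualizations::MDplot`. A low p-value with two clear humps means the wording must change. If both look unremarkable, I'll approve "no evidence of multimodality", adding the smallest gap these checks reliably find in simulated blends of 45,000 beads.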